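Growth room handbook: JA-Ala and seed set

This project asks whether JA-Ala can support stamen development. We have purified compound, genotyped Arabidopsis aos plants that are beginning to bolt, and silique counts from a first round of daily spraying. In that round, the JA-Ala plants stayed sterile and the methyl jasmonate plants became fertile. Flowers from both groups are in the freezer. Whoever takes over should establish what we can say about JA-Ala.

Make rescue by JA-Ile a precondition for judging JA-Ala.

1. Spray six or more plants per group daily for two weeks with 0.1% Tween-20 alone, or containing 500 µM JA-Ile or 440 µM methyl jasmonate. Isolate the last group, because vapour spreads.
2. Count siliques. Expect JA-Ile to fail despite being active, but check, as evidence is slim.
3. If it fails, explore application inside buds, which remains unproven. Retest JA-Ala identically once JA-Ile works, since earlier negatives settle nothing.
4. Do not use the frozen flowers to prove delivery, because extraction mixes anthers with everything else.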